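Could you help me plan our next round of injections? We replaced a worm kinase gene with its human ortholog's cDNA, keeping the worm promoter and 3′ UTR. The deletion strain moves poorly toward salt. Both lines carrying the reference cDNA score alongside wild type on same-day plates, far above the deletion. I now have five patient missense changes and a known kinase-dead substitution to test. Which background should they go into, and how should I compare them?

Put all six changes into the reference strain you already have, keeping its regulatory sequences as they are.

A human cDNA flanked by the worm's own promoter and 3′ UTR sometimes mimics a deletion despite being transcribed. That problem, known from PTEN at daf-18, would justify trying GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. Your reference lines perform like wild type, however, so your construct already supplies enough activity for this assay.

Sequence each edit, then test the variants beside the reference, wild type and deletion on the same day. Let a gradient form overnight from a 50 mM NaCl plug, and give 100–200 adults per plate 40 minutes to move. Score (A−B)/(A+B), where A is the salt zone count and B is the control zone count. Each plate is one replicate.

Judge the patient variants against the human reference. The kinase-dead strain should resemble the deletion, confirming that rescue depends on enzyme activity. A reproducible drop below the reference then indicates reduced function in this assay.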